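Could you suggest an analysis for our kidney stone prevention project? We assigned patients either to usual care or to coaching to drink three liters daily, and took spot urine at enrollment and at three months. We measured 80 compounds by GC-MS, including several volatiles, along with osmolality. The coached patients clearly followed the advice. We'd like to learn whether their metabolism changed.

Extra drinking lowers most urinary concentrations, but instrument background and some volatiles may stay level. Dividing those by a falling osmolality would invent a coaching effect.

Start with the most dilute follow-up chromatograms and verify that each compound can still be quantified. Leave out comparisons where it largely cannot, and censor nondetects instead of inserting a fixed number. Next, regress log raw concentration on log osmolality, also within each arm and visit. Normalize compounds with slopes around one, and report those that stay level separately, without division. Borderline slopes take judgment, as no tested cutoff exists.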